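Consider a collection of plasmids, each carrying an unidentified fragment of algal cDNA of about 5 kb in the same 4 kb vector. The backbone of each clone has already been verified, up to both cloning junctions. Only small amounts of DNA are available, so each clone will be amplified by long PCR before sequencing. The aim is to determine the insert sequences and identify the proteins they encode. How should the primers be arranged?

Primer placement depends on which bases still need to be read. Outward-facing primers copy around a circle, but they replace their binding sites with primer sequence and omit any gap between their 5′ ends. This matters when every position of the plasmid is in question.

For that purpose, there is an alternative. With PrimeSTAR GXL on circles of about 8–11 kb, inward primers spanning about 130 bp give both a short fragment and the whole circle plus the overlap. The long product has no gap, although recovery of variants under the primers isn't established.

In this collection, however, the backbone is already verified. Outward primers placed there hide only known sequence, while the whole insert lies inside the product and is copied from the template. An overlap would contribute nothing to identifying the cDNA. The conventional procedure therefore applies:

1. Select two unique sites in the backbone, with the primers pointing away from each other so that extension proceeds around the plasmid and through the insert.
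2. Check on the map that both sites and the whole gap between them fall within verified sequence. Leave enough backbone in the product to recognise both junctions.
3. Amplify with a high-fidelity long-range polymerase, following its recommended conditions for a product of about 9 kb. Include a no-template control.
4. Examine the reaction on an agarose gel. The expected length is that of the plasmid minus the gap.
5. Purify the long product, sequence it and assemble the reads de novo.
6. Locate the two vector junctions, confirm continuous coverage between them and extract the insert sequence.
7. Identify open reading frames and compare their translations with a protein database.

If a full plasmid map is wanted, the omitted bases can be supplied from the existing backbone sequence, with their source noted. No extra PCR across the gap is required. Use one outward backbone pair for the whole collection.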